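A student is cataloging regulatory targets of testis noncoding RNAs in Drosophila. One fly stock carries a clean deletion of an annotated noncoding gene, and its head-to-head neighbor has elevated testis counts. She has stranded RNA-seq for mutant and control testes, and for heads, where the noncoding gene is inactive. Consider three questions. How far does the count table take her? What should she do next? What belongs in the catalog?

**1. How far does the count table take her?**

The usual approach is to confirm zero reads over the deleted gene and list the changed neighbor as a target, but this overlooks RNA created by the deletion itself. Termination signals can vanish from both strands while unannotated promoters remain. An antisense transcript that once stopped within the locus may now enter the head-to-head neighbor. The table pools those reads with genuine mRNA.

**2. What should she do next?**

Her most informative move is to draw testis coverage for each strand and genotype through both flanking genes, using unique alignments and an axis low enough to reveal sparse intergenic reads.

From controls, she maps real starts and ends, including short antisense RNAs and transcription ahead of the annotated start. She flags those that would retain a promoter but lose an end, then checks whether their mutant coverage dies away before the neighbor.

She next tests stranded counts between genotypes in two intervals that both stocks possess, promoter to first breakpoint and second breakpoint to neighbor. Dividing reads by interval kilobases and by millions of mapped reads lets her compare the extension with the neighbor's gain. A much scarcer extension is unlikely to supply all of it.

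She then assembles mutant reads de novo and validates any transcript joining the junction to the neighbor with long reads or strand-specific RT-PCR. Finally, she examines heads. A change where the surviving promoter is silent could reflect DNA effects, dissection, staging or linked background.

**3. What belongs in the catalog?**

With an extension, she records an allele effect, with normal function undetermined and extra protein unproven. Restoring termination would test causation. With ample coverage and no extension, she lists a candidate target, although the RNA, its transcription or its DNA could be responsible. No reliable rate is known for this artifact, so each stock needs its own inspection.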